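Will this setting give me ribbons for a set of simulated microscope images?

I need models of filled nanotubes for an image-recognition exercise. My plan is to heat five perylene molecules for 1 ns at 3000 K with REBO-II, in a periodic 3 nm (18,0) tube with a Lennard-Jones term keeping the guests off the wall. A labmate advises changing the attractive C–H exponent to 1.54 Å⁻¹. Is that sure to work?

Yes, this is an established way to make ribbons from fused rings at your tube size, loading, temperature and run length. It does not guarantee a ribbon from every packing, and the best value varies a little between precursors.

At the default of 1.4344, hydrogen stays attached and fusion remains incomplete. Your labmate's value reduces the isolated bond energy from around 4.5 to 3.8 eV. Don't add a safety margin, because the workable intervals are small, falling within about 1.50–1.56, and cages can appear even at 1.55. A shortage of hydrogen on the edges is one suggested cause, though it is unproven.

Edit that single exponent and delete no hydrogen during the run. Before rendering anything, count hexagons and calculate how far the guest atoms lie, on average, from their best-fit plane. A cage can pass the first test, but it fails the second. Present the images as models, since the tuning says nothing about what real perylene prefers to form.

Start at 1.54, try 1.53 if the carbon balls up or curls, and try 1.55 if hydrogen-rich fragments are left.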